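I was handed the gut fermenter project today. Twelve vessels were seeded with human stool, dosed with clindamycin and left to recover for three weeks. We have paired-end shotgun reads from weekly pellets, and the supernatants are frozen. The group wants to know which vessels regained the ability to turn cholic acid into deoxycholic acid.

My first thought was to total the bai hits. But the antibiotic may have eliminated every producer, and baiA, baiB, baiCD, baiF and baiH could still turn up, probably from related enzymes in the survivors. All five could be wrong together, so I need baiE to carry the decision.

I'll align against all eight Bai proteins plus homolog decoys, drawing on Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. I'll start at 80% identity over 30 residues, with two independent fragments per gene. If hits are scarce, I'll add references, since merely relaxing identity could admit baiE-like genes from outside complete operons.

After reading the gene table, I'll score baiE with baiG or baiI as positive, checking that the common five accompany them. None of those three means negative, though only weakly at low depth. For anything else I'll inspect alignments and, if pressed, follow baiE, because some producers lack baiG or baiI.

This rule has little validation, so I'll measure bile acids in some supernatants.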